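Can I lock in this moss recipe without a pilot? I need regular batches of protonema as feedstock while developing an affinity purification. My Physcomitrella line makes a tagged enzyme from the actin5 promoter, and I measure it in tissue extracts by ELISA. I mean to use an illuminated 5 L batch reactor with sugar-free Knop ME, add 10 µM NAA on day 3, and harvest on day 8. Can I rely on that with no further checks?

Yes, adopt the sugar-free medium without testing it. It is the right default, and a sugar comparison is only needed if you have some reason to want sugar. In lit flasks, 1% glucose or sucrose costs at least one actin5 line most of its measurable tissue product by two to three weeks, and glucose buys no detectable growth.

Yes, too, on the NAA dose and timing. In that line, 10 µM on day 3 in a 5 L batch gives about three times the product per gram and twice the total. Another actin5 line also benefits. Your enzyme's exact gain and best harvest day are still worth establishing once, and you can do so while making usable feedstock.

1. Grow one inoculum in the light without sugar, and divide it between two matched reactors. If you only have one vessel, use consecutive runs with closely matched inocula.
2. On day 3, add 5 mL of sterile 10 mM NAA stock to one 5 L culture. Give the other the same amount of the stock's solvent.
3. Sample daily from about day 5 to day 10. Record biomass per litre and ELISA product per gram, using the same weight basis for both.
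4. Multiply those two values by culture volume to obtain total product. Use this to compare the runs, because the treated culture may look worse while containing more enzyme. Expect roughly 40% less peak biomass and possibly earlier browning.
5. Locate the maximum. With or without NAA, expect it around days 7 to 9, followed by a decline, so waiting for more tissue can cost you protein.
6. Use the harvested tissue for your first resin binding and elution trials.

Start with the recipe you wrote and one untreated control, then fix the better treatment and its peak day for all later batches.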